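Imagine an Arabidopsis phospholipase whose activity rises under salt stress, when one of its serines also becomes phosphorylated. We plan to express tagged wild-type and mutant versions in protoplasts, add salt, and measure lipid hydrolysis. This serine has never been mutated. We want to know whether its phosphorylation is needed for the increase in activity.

Most people would substitute alanine and see whether the salt response disappears. Alanine is the right first choice, but the response alone cannot answer the question.

Write the measured activity as A = V + E × b × f. Here V is the empty-vector background under the same conditions, E is the amount of enzyme, b is its basal activity per unit, and f is the fold activation, which equals one without salt. After background subtraction, salt adds E × b × (f − 1). We want to infer that f has fallen to one, but the increment also vanishes if E or b is zero. Those terms must be measured first.

Mammalian phospholipase D1 illustrates the risk. Alanine at Ser-505 seems to eliminate basal activity, though this is far from firmly established. S505Q is the mutant to use there, since it keeps basal activity while blocking AMPK phosphorylation and activation by glucose deprivation. Yet alanine at Ser-558, in the same loop, leaves the enzyme active and responsive. Each site therefore needs its own check.

1. Make the alanine mutant and sequence the whole construct to exclude a second mutation.
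2. Assay it without salt beside wild type and empty vector, and run an expression blot. Compare A − V at matched expression, which isolates b.
3. If it matches wild type, keep it. If independent clones are inactive despite normal expression, make the glutamine mutant and assay it alongside alanine in the same way. Whether glutamine preserves activity in other enzymes is unknown, so this measurement is essential.
4. Confirm that the substitution you keep blocks phosphorylation, and then test its response to salt.

Keep alanine if its basal activity is normal, and switch only if alanine fails and glutamine preserves that activity. Attribute a lost salt response to the site only when basal activity remains.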